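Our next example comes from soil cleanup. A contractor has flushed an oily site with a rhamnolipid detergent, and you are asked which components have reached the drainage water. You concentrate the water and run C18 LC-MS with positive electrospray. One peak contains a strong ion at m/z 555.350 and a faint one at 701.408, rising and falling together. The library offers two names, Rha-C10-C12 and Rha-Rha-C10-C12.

Such pairs can arise from a single compound, because electrospray can strip off rhamnose and apparently also attach it. So never assume that the heavier ion is the parent. A real di-rhamnolipid normally elutes earlier. Overlay the traces, and if the faint one merely shadows the strong one, report a putative mono-rhamnolipid with a suspected artifact, whatever the library or a molecular network says. Evidence for attachment is still slim, so compare retention with both standards and inject pure mono-rhamnolipid at a similar concentration to see whether the heavier ion appears.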